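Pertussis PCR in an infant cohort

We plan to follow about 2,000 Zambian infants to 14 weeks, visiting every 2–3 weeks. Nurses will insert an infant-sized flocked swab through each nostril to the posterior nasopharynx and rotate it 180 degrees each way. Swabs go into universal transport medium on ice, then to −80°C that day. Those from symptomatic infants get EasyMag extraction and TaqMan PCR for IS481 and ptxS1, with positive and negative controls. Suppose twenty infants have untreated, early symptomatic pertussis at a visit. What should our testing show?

Testing should detect all or nearly all twenty infants, roughly eighteen to twenty. Most should be positive for both IS481 and ptxS1, with IS481 crossing the threshold several cycles earlier. An occasional low-load sample may be positive for IS481 alone.

Early, untreated disease in young infants is about the most favourable setting for pertussis PCR. Bordetella pertussis attaches to ciliated epithelium in the nasopharynx, and bacterial loads are typically high at this stage. IS481 is present at roughly 50–250 copies per genome, making it very sensitive, while the single-copy ptxS1 target helps distinguish pertussis from other IS481 carriers such as Bordetella holmesii.

Poor contact with the mucosa could cause false negatives if swabs reached only the front of the nose or collected almost nothing. Here, nurses use correctly sized flocked swabs, reach the posterior nasopharynx, rotate them and sample both sides. In an infant's narrow airway, that makes good contact hard to avoid. Even a tenfold shortfall in material would delay amplification by only about 3.3 cycles, leaving a typical early case well within detection. An isolated poor swab is possible, but it would not appreciably lower the count.

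Transport on ice and same-day freezing will preserve the DNA, and EasyMag extraction removes most inhibitors. With the controls behaving as expected, the positives should closely reflect the true number of early symptomatic cases at that visit.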